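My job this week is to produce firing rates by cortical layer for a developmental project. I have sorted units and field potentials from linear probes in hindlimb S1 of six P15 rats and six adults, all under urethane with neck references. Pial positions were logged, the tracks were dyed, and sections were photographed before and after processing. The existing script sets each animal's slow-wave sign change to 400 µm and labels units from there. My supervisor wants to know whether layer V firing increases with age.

The depth at which slow waves reverse is set by the dominant synaptic currents, and those change with age. Adult delta reverses near 400 µm, in layers II–III, and is most negative in layer V. At P14–16 it reverses gradually around 750–900 µm, in layers IV–V, and is most negative in layer VI. The layers are already similar in thickness, but the strong middle-layer sinks have yet to develop.

Our script would therefore place pup units roughly 350–500 µm too shallow. Many real layer V cells would receive upper-layer labels, and the pups' "layer V" would largely be layer VI. I could mistake that for a developmental change in firing. Scaling the template down would worsen it.

I will rebuild the labels in this order.

1. I will express every contact's depth relative to the logged pia, dropping the alignment to the reversal.
2. I will identify layer boundaries along each dyed track. Histological depths get divided by the shrinkage factor, √(section area after processing/area before). Units then take the layer of their contact.
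3. I will calculate mean squared voltage at 0.5–3 Hz for each contact, locate the trough, and check for opposite signs across it during the same waves.
4. I will summarise the trough's median depth and spread separately for each age. Only after comparison with histology can it serve as a layer marker.
5. For unclear profiles, I will calculate current source density, proportional to −[V(z+h) − 2V(z) + V(z−h)]/h², with z as depth and h as contact spacing. Pups should show mainly deep sinks, and adults broad sinks in layers III–V.

The expected juvenile depths come from small samples, and some pups barely reverse, so our histology takes priority. Then I can calculate layer V rates for each animal and compare the ages.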